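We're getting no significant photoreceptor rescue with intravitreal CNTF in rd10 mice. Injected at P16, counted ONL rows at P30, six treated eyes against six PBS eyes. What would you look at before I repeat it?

I'd look first at exposure. Assuming this was a single injection of recombinant protein, it would be largely gone within a couple of days, whereas rd10 rod death peaks around P21 to P25. The convincing CNTF rescue in mouse models has mostly come from sustained delivery.

In order, I'd consider these:

1. The signal was too brief, or the protein was inactive. Inject a few mice with about 0.5 to 1 µg in 1 µL, with PBS in the other eye, and stain for phospho-STAT3 in Müller glia at about one hour, two days and five days. A strong response that fades argues for repeat dosing. No early response means checking delivery and trying fresh protein, stored in single-use aliquots with carrier.

2. P30 was too late to see a short delay. Central retina is often down to two or three rows by then, so add an endpoint around P24 or P25.

3. The counts missed a modest or local effect. Degeneration has a steep central to peripheral gradient, and six eyes per group only reliably detects a difference of about 1.8 standard deviations. Recount masked, at fixed distances from the optic nerve head in matching sections.

4. The PBS eyes were protected too. Needle injury releases endogenous trophic factors, although this is less pronounced in mice than rats. Uninjected littermates will show whether it matters.

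Do the recount and phospho-STAT3 check first. If the protein is active, I'd repeat with injections at P16 and P20, collect at P25, and use ten to twelve mice with fellow eye controls across several litters. Keep cages at the same rack height, because light exposure strongly affects the rate of rd10 degeneration.

If that fails, switch to AAV-delivered CNTF, given in the first postnatal week or so to allow expression before onset. Keep histology as the primary endpoint, since CNTF can suppress the ERG even while preserving photoreceptors.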